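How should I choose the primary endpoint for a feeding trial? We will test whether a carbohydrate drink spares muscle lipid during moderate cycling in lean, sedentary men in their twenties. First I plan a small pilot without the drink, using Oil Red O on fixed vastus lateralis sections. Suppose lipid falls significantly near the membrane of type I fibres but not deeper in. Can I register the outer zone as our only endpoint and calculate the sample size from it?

Run that pilot with BODIPY 493/503 before you register anything. Edge-only loss is a pattern Oil Red O can give when BODIPY shows a fall of roughly a quarter in both zones. Oil Red O also weights the resting signal towards the edge. You could end up designing the trial to ignore the interior, where most of the lipid sits and where your drink might spare it.

BODIPY detects around twice the droplets and is more repeatable, which also matters for sample size. Keep before and after sections on the same slide, mark laminin and fibre type, and image within a day. Begin with at least 13 fibres of each type per biopsy. Use one threshold to obtain 100 × stained area / zone area for a 5 µm band and the remainder.

Then test the region-by-time interaction, because a significant result beside a nonsignificant one does not show that the zones differ. Base your power calculation on the BODIPY changes and their variability, and keep both zones in the endpoint unless those data justify dropping one.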